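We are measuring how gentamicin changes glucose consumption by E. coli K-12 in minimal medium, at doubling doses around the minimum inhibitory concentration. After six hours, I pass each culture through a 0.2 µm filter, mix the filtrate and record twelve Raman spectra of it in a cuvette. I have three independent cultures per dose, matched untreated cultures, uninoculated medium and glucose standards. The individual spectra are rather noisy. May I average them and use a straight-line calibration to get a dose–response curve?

Yes, you may. Averaging causes trouble in antibiotic Raman work when each spectrum comes from a different cell and the cells respond in opposite directions. Gentamicin can produce that split near the inhibitory concentration, and the remedy is to subtract the control mean, classify each cell nonlinearly and count votes. Your spectra come from mixed filtrate, however. All twelve measure the same glucose concentration, so there are no subpopulations to preserve, and the ordinary calibration applies.

1. Inspect the acquisitions for cosmic-ray spikes, bubbles and drift. Remove spikes and exclude clear instrument failures.
2. Apply the same baseline correction to samples and standards. Keep acquisition settings fixed, and correct intensity against a water band if laser power varies.
3. Average the twelve spectra from each filtrate. Independent noise falls by √12, or about three and a half times.
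4. Integrate a glucose band, such as the one near 1125 cm⁻¹. Fit area = a + b × concentration to standards prepared in your medium, and check the residuals for curvature.
5. Convert each sample using concentration = (area − a)/b. Confirm that it lies within the calibrated range.
6. Check for interference from secreted products by measuring a few filtrates with an enzymatic glucose assay.
7. Calculate consumption as the concentration in uninoculated medium minus that in the filtrate. Make sure that untreated consumption is well above your measurement error, then divide each treated value by its matched untreated value.
8. Plot relative consumption against log dose, showing all three cultures. Fit a sigmoidal curve if your doses cover both plateaus.

Base the uncertainty on the independent cultures, because repeated acquisitions tell you only about instrument precision. Describe the result as glucose consumed per volume of culture, since it reflects both the number of bacteria and their activity.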